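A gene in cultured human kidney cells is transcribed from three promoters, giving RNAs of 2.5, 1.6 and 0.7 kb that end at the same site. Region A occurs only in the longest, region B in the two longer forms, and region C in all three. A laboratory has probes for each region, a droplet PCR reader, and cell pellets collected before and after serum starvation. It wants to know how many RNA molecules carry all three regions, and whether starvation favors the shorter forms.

Regions on one molecule enter the same droplet, so the three forms read as ABC, BC and C. This requires each RNA to become one continuous cDNA. Random hexamers or pooled reverse primers produce separate pieces, making long transcripts look short. A single 3′ primer and a processive enzyme can preserve linkage over nearly 3 kb.

1. Extract RNA cold, without vortexing, aiming for an integrity number above 9. Treat it with DNase.
2. Design one gene-specific primer just downstream of C.
3. Reverse transcribe about 500 ng in a tube with SuperScript IV.
4. Dilute the cDNA until fewer than 20% of droplets are positive for any target.
5. Per 20 µL, use 5 µL cDNA, 5 µL 4× ddPCR Multiplex Supermix, 4 mM DTT, 900 nM of each primer and 250 nM of each probe. Use 250 and 500 nM for probes sharing a dye.
6. Generate droplets, seal, cycle and read.
7. Estimate complete molecules per droplet as −ln(1 − f), where f is the triple-positive fraction of all droplets. Divide by droplet volume and correct for dilution. A complete share that falls on further dilution suggests chance co-occupancy.

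Reverse transcription can make intact RNA look fragmented whether it occurs in tubes or droplets. Laboratories' results differ for unknown reasons, so validate locally. Full-length DNA should give under about 6% partial patterns. Next, compare a full-length synthetic RNA's Poisson-corrected intact fraction with electrophoresis. Finally, knock down the long forms and confirm that C-only counts hold steady.

Absolute conversion efficiency is unknown, fragments lacking the priming site are invisible, and sequence beyond A or the primer remains unverified. For two-region integrity assays on purified synthetic RNA, consider reverse transcription inside droplets instead. With Poisson correction, it can nearly match electrophoresis even around 9 kb.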